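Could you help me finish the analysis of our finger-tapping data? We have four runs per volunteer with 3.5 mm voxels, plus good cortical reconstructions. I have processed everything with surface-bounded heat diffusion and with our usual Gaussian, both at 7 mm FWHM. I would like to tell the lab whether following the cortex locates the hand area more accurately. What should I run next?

Add two controls: unsmoothed data and a Gaussian that removes equally much noise. Your cortex is roughly one voxel thick, so bounded diffusion averages far fewer voxels at 7 mm and could win simply by smoothing less.

On each volunteer's grid and graph, smooth many unit-variance white noise volumes and compute N = 1/output variance. Shrink the Gaussian until median gray matter N agrees, then check that real residual variances are similar. Score everything against held-out runs. Credit anatomy only if diffusion beats that narrower Gaussian, and claim improvement only if it also beats no smoothing.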